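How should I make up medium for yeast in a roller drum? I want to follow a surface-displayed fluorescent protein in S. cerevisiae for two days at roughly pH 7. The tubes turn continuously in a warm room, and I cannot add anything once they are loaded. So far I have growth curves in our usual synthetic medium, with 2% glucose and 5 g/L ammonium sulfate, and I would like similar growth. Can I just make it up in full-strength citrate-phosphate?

**Best answer:** That would hold the pH but impair growth. At pH 7, even about 35 mM citrate-phosphate causes a long lag. Tackle the acid at its source by using 2.5 g/L ammonium sulfate plus 2.5 g/L urea in ammonium-free base. Ammonium drives pH down and urea drives it up, so they largely cancel. Keep both, since urea alone can markedly slow growth. Then 16.5 mM Na₂HPO₄ with 1.8 mM citric acid suffices. Adjust the pH and filter-sterilize. Expect a fall of up to half a unit, and check growth and pH in your own tubes first.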